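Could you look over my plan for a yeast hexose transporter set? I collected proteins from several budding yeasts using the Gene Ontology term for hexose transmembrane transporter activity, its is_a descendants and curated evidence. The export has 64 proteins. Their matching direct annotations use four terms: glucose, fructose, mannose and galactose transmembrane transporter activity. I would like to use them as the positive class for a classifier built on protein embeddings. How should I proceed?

The standard approach is to collect curated annotations down the is_a links, as you did, and its weakness is that evidence codes cannot vouch for the links themselves. That matters when a descendant supplies proteins whose activity falls outside the class. In the 2025-03-16 release, for instance, glutamate-gated ion channels sit under amino acid transporters, even though they conduct inorganic ions.

Your export already settles this question. Only four terms supply proteins, and each describes moving a hexose across a membrane. No protein entered through a term for merely binding or sensing sugar, so there is no branch to remove. Use all 64 as your positive class.

Record the ontology release and annotation date, then choose negatives from transporters with other known substrates in the same yeasts. Hexose transporters include many close paralogues, so cluster the proteins by sequence similarity and keep each cluster within one cross-validation fold. Fit scaling and the classifier on the training folds, and report balanced accuracy along with its spread across folds.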